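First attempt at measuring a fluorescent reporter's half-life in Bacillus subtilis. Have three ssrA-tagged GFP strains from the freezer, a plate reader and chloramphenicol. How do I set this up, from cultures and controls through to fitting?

Stop translation with chloramphenicol and fit the fluorescence decay. First check that none of the strains carries cat, a common Bacillus marker. If they do, use another translation inhibitor to which they are sensitive, such as tetracycline.

Grow three colonies per strain at 37 °C to an OD600 of about 0.3 to 0.5 in a defined medium, since LB fluoresces, adding inducer if needed. Include medium blanks, the GFP-free parent and, if possible, untagged GFP to reveal bleaching and late maturation.

Put 150 µL per well into a prewarmed black, clear-bottomed plate and take a baseline reading. Add chloramphenicol to 100 µg/mL, with matching ethanol-only wells. Read OD600 and fluorescence at about 485/520 nm every 2 to 3 minutes for three hours, with shaking and a fixed gain. Treated wells should soon stop growing.

Subtract the treated parent's signal at each time, and fit F(t) = A exp(−kt) + C by nonlinear regression, starting after any initial rise from maturing GFP. The half-life is ln(2)/k. Use total fluorescence rather than dividing by OD, and exclude late points if the cells lyse.

Fit each culture separately and report the mean and spread. This measures degradation in arrested cells, so expect dilution to shorten the effective half-life during growth.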